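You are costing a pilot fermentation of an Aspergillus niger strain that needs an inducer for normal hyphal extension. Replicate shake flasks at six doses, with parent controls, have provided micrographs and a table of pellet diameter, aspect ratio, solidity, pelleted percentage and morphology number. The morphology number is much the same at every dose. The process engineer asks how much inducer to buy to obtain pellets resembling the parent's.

**Does the steady score justify buying for the lowest dose?**

No. It approximates (solidity/aspect ratio)^1.5. Healthy hyphae returning in patches can lower solidity enough to cancel improved roundness.

**What should determine the purchase?**

Compare diameter, aspect ratio and pelleted percentage individually with the matched parent. Budget for the lowest dose among those with the smallest gaps, allowing for variation between flasks.

**What if that dose has the least parental solidity?**

Inspect its micrographs before rejecting it. Evidence for patchy recovery is limited, so distinguish healthy tufts from damage or faulty outlines yourself.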